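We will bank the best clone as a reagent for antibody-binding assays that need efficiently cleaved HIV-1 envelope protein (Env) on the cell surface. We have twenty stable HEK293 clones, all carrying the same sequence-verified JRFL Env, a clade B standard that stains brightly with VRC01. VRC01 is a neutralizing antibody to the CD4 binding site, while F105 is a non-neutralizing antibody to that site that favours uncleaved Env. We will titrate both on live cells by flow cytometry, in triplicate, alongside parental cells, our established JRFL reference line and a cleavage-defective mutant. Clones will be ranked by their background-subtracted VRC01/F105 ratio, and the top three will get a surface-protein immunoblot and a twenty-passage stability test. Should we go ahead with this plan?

JRFL Env is naturally well cleaved at the cell surface, so bright VRC01 staining with little F105 binding is a realistic goal. Because all twenty clones carry the same verified sequence, I have no reason to expect inherited changes in either epitope to shift the ratio.

Expression level will vary with integration site and copy number, though. Could a clone win just by making more Env? Doubling the amount at the same cleaved fraction doubles both signals, and the factor cancels. If heavy expression overwhelms furin, uncleaved Env accumulates, F105 binding rises and the clone drops down the ranking, which is the right outcome. The titrations will show whether either antibody is limiting.

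At the other extreme, a dim clone could have F105 staining so close to background that subtraction leaves a tiny, noisy denominator and a huge ratio. But triplicate curves beside parental cells would expose that, and the reference line shows what a useful VRC01 signal looks like. Staining live cells also keeps the antibodies away from the uncleaved precursor inside them.

I wonder next whether F105 might be reporting conformation more than cleavage. It binds open Env and free gp120, so the ratio is indirect. However, shed gp120 is largely washed away, and the gp41 left behind binds neither antibody. The cleavage-defective mutant shows how far the ratio moves when processing fails, while the surface immunoblot separates gp160 from gp120 by size, independently of folding. A misleading winner would be caught before banking.

Finally, new clones have spent less time in culture than the established line and could still silence their transgene. Twenty passages is a fair test of that for a banked reagent, and carrying three candidates leaves room for one to fail.

I am confident that the ranking and its follow-up will identify a suitable clone if the panel contains one. Go ahead as planned.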